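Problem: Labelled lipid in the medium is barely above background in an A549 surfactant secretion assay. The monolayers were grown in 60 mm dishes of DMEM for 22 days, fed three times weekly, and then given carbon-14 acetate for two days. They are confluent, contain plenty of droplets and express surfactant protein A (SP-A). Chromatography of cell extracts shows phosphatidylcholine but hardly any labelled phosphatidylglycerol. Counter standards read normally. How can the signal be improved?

Likely cause: The cultures are too old. Without passaging, secretion per unit protein crests at about one week, while phosphatidylglycerol synthesis fades to nearly zero within four. Crowding is probably responsible, and feeding does not prevent it. Waiting for further differentiation will not help, because stalled growth, stored lipid and returning SP-A also occur in deteriorating monolayers.

Remedy: Start again and finish on day 7.

1. Plate roughly 3,000 cells per square centimetre in low-glucose DMEM with 10% serum, and feed as before.
2. Change to serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5.
3. Harvest two days later. If phosphatidylglycerol is the priority, consider labelling from day 2 to day 4 instead.
4. Multiply the medium's lipid counts per millilitre by its volume, then divide by cell protein.
5. Stain an unlabelled companion dish with annexin V and propidium iodide, since lipid from dying cells can pass for secretion.

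If counts stay low: Try days 4, 7 and 10 side by side. Evidence for the best day is limited, and heavier seeding probably brings it forward.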